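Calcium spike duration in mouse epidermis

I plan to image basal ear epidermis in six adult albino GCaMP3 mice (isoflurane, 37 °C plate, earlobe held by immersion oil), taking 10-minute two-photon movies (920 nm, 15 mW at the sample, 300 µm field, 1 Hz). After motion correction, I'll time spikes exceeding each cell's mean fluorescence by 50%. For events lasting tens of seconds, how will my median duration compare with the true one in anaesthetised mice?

The first consideration is whether illumination could provoke or prolong the events. Two-photon damage in skin is strongly favoured by melanin, which absorbs near-infrared light, but albino mice lack it. Water absorbs weakly at 920 nm, and 15 mW scanned over 300 µm should produce, roughly, well under a degree of warming. Distorting the median would probably require several degrees or appreciable photochemical injury, and neither is likely at this dose. Stable event frequency and baseline fluorescence between the early and late parts of each movie would support this.

Timing resolution is also adequate. GCaMP3 responds and decays within about a second, and 1 Hz sampling locates each boundary to about a frame. For a 30-second event, the resulting error is roughly one or two seconds. About one in ten such events seen in a 600-second movie will touch its beginning or end, and excluding those only slightly favours shorter events.

The threshold deserves a calculation because each cell's mean includes its own spikes. A 30-second event at three times resting fluorescence raises the mean to 1.1 times rest, moving the threshold from 1.5 to 1.65 times rest. For a clear spike with reasonably steep edges, that changes the crossing times very little. Any threshold trims the shoulders of an event, and weak, gradual events will be shortened more or missed, but a large distortion would require most events to barely clear it or cells to be active for much of the recording. Nothing described suggests either.

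The measured median should therefore be close to the true duration of these spikes in anaesthetised mice, probably within a few seconds and slightly short if duration is meant from first rise to full recovery. The plan is suitable as it stands, with the result reported as time above the stated threshold.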